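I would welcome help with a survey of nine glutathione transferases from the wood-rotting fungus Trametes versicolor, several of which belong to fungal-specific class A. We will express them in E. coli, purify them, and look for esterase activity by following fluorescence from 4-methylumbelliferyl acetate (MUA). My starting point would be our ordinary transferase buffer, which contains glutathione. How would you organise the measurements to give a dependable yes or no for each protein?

I would score every protein without glutathione as well as with it. Class A enzymes from Phanerochaete chrysosporium and Coprinus cinereus slowly cleave MUA unaided, and 5 mM glutathione accelerates some but makes others undetectable. That may not carry over to Trametes, so treat it as a risk to check before your usual buffer produces false negatives.

Begin with 2 µM protein and 200 µM MUA in 200 µL of 30 mM Tris-HCl, pH 8.0, at zero and 5 mM glutathione. Each condition needs its own enzyme-free blank, since glutathione cleaves the ester too. Record fluorescence every minute for an hour (excitation 355 nm, emission 460 nm). Compare initial rates, diluting any protein that rapidly exhausts the substrate.

Include a mock purification from empty-vector cells. A glutathione-free rate above both mock and buffer supports activity in your protein, while one that matches the mock points to an E. coli esterase.

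Enter yes for a protein that clearly beats its controls in either condition, and no only when it fails in both.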